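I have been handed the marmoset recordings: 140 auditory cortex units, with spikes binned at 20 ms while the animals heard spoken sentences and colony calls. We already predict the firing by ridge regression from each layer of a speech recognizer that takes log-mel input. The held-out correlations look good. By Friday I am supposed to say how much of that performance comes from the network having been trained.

The answer will be a subtraction, so everything depends on what I subtract. Permuting the trained weights is tempting because it keeps their distribution. But it can destroy sound information that a fresh network passes along, possibly because the larger weights saturate units. I would then count that damage as learning.

So I will instantiate the architecture with its default initialization under several seeds, loading neither trained weights nor normalization statistics. The fixed preprocessing stays identical.

How will I know that control is sound? I will run the same ridge regression, with the same lags, on the log-mel input itself. Early untrained layers should score about as well. If they fall far short, I need to look for saturated or silent units before going further.

Friday's number is the trained score minus the freshly initialized score, and with spectrogram input it may be modest. Beside it goes the better of a cochleagram and a log-mel baseline, chosen on validation data. I will score calls and sentences separately, since a control's behavior can depend on the stimuli.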